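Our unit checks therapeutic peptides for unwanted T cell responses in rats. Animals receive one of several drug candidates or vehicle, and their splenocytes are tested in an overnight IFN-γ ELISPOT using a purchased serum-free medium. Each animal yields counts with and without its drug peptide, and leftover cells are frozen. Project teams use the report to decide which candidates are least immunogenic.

Run each rat's cells in both the purchased medium and protein-free RPMI before scoring candidates. One candidate may prime cells that respond to a medium ingredient, raising only that group's blanks. This resembles ongoing activation, and subtracting it can make the candidate appear less immunogenic. The evidence is sparse and comes from mice, so RPMI needs validating for rats.

1. Prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Omit serum, albumin and substitutes, including during resuspension and peptide dilution, to avoid reintroducing a stimulus.
2. Test all groups, because quiet vehicle wells cannot vouch for dosed animals. Run thawed samples in both media to control for freezing.
3. Start with 400,000 cells per well and no peptide, irrelevant peptide or drug peptide at 20 µg/mL to establish specificity.
4. Stop within 24 hours and check viability and a positive control, since dying cells also give clean blanks.
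5. Calculate drug-peptide minus no-peptide spots in each medium. If only RPMI clears the background and this response survives, report medium-dependent background and score every group in RPMI.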